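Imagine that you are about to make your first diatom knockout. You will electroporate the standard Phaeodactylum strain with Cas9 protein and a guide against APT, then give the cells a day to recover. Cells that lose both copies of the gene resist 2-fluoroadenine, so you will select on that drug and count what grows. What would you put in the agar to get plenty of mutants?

Most of you would say the drug alone, and you would lose nearly all your colonies. You might even blame the electroporation. The ingredient you are missing is adenine. I know that sounds backwards. You have just knocked out the enzyme that salvages adenine, and wild-type cells barely grow on the dose I am recommending. Yet freshly edited cells give far more resistant colonies when it is there. So write down this recipe and pour it for your selection: half-salt L1 agar, 10 µM 2-fluoroadenine and 5 µg/ml adenine.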